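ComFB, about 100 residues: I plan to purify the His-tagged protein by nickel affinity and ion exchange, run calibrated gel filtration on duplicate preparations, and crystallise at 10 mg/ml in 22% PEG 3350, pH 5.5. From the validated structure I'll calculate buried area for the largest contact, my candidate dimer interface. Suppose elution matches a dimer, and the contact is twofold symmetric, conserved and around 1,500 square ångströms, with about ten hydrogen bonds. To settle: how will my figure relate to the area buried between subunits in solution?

Let's follow the protein towards that number. Nickel affinity and ion exchange could discard aggregates or minor forms, but both preparations give us a dimer-sized species. An elongated monomer could elute similarly, although a large, conserved twofold contact makes that an unlikely coincidence.

Next we concentrate it in PEG at pH 5.5. Could the crystal select a different pairing? The solution dimer would have to come apart, or use a smaller contact that we had overlooked. Packing contacts usually bury a few hundred square ångströms per subunit and are rarely conserved. Ours is substantial for 100 residues and has about ten hydrogen bonds, so replacement is unlikely.

Finally we calculate from the model, leaving behind disordered termini and side-chain motion. Those could add or remove contacts at the rim, but should scarcely change the core. We should exclude any contribution from the His tag.

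Our figure should therefore be a good estimate of the area buried in the solution dimer, within roughly 10 to 20%, with no reason for a systematic correction. We should state the convention, since the two monomers' accessible areas minus the dimer's gives total burial, while the commonly quoted interface area is half that.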